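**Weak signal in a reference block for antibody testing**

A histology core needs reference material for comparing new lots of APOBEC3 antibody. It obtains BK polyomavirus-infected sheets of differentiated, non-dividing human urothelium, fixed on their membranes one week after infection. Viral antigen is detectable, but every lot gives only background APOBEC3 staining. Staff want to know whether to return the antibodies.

Replace the block before blaming the antibodies. Resting urothelium shows APOBEC3 when infected cells are dying and being extruded, and it can remain nearly negative after a fortnight despite plentiful viral protein. Request infected and mock sheets fixed near day 21. Select a block in which VP1-positive cells are leaving a preserved layer, and judge each lot on the virus-negative cells bordering them, using a trusted lot for comparison. This timing is only lightly established, and cultures from different donors can differ by weeks, so verify extrusion in every batch.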